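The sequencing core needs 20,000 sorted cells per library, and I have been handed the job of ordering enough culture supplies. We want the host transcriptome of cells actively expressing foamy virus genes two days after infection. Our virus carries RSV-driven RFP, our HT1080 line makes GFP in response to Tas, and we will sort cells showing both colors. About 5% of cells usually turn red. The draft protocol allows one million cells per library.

A million cells will probably give me only 5,000 double positives. RSV drives RFP even from silent or defective genomes, so I should expect only around a tenth of red cells to show Tas activity. I could count on high overlap only if RFP were linked to Tas. Dividing the target by both fractions gives 20,000/(0.05 × 0.1), or four million cells per library before sorting losses. That tenth is not well established across systems, so I will measure the green share in one pilot well before ordering.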